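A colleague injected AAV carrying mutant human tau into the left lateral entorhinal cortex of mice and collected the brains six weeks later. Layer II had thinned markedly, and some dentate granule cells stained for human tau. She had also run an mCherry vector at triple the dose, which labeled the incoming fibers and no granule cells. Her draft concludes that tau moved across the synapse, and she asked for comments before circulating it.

A reporter that stays inside a healthy projection can appear in target neurons once that projection degenerates. The mCherry mice therefore give no reason to favor tau transfer, even at triple the dose. A leading explanation for her staining is that dying terminals released AAV and the granule cells made their own human tau.

I would ask her to co-inject mCherry vector with the damaging tau dose and compare it with mCherry alone, keeping total particles, capsid, promoter and interval equal. Red granule cells seen only after co-injection would indicate nonspecific spread. Tau without sensitively assayed mCherry, despite degeneration, would support her interpretation.

She should also include a subtoxic tau dose, verified by layer II survival (100 × left count / right count) and zinc staining of the terminals. Sprouting can hide losses in general synaptic stains.

Vector escape has only indirect support, so she should test it through in situ hybridization for transgene RNA and a vector genome assay on isolated granule cells. Meanwhile, the draft should say that granule cells contained tau after pathway degeneration, and that either protein or vector could have moved.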